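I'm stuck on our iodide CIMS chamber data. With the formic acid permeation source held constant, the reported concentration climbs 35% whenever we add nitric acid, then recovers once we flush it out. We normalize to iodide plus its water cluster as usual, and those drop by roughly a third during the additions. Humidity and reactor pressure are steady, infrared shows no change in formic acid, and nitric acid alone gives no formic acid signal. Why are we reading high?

Your normalization is most likely overcorrecting. Nitric acid is consuming the reagent ions, but the formic acid signal isn't falling in proportion. Your numbers imply that its raw signal drops only about 10%, and dividing 0.90 by 0.67 gives the 35% rise. Plot the raw iodide formic acid adduct at m/z 173 to confirm that.

Normalization assumes the reagent ions are barely depleted. You measure them after the reactor, whereas product forms along its whole length, including upstream where plenty of iodide remains. For simple exponential loss, a one-third drop at the exit means only about an 18% drop on average, which alone would make you read roughly 23% high. Formic acid's response also depends on the balance of bare and hydrated iodide, so check whether the ratio of m/z 145 to 127 shifts during additions, even at steady humidity.

The cleanest fix is to keep depletion below about 5%. Dilute the inlet roughly tenfold with clean nitrogen, matching the humidity, or add less nitric acid, then recalibrate. Repeat with three or four nitric acid levels at constant formic acid. The bias should vanish as depletion approaches zero, and the same experiment gives you a correction curve for your existing data.

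For a quick reprocessing, try interpolating the reagent signal from before and after each addition. That should leave you about 10% low, so the correction curve is better. You can also try including nitrate at m/z 62 and the nitric acid adduct at m/z 190 in the denominator, but trust that only if it flattens formic acid at every level, since the ions are transmitted differently. Other analytes will need their own checks.

If dilution costs too much sensitivity, a nylon filter removes nitric acid, though you'd need to measure its formic acid losses. Alternatively, bleed in carbon-13 formic acid as an internal standard, which experiences the same chemistry, and correct m/z 174 for natural abundance.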